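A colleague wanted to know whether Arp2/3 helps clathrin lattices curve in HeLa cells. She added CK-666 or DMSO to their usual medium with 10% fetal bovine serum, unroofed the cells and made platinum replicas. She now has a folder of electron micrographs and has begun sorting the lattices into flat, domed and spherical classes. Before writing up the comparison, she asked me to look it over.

Cells given CK-666 in 2–10% serum keep abundant branched actin. Her comparison is therefore likely to understate what Arp2/3 does, and similar shape counts would not show that it is dispensable.

I would repeat the experiment after about 18 hours in DMEM with 0.1% serum. She should then apply 200 µM CK-666 for 4 hours in L-15, still with 0.1% serum, at 37°C without added CO₂. Starvation itself makes flat lattices somewhat larger and more common, so her baseline must be identically starved cells given 0.2% DMSO. A third group left in 10% serum will reveal the starvation effect.

She should unroof promptly in ice-cold buffer containing phalloidin and fix at once, since warm, drug-free medium with serum restores branches within 30 seconds.

Before sorting shapes, she needs the fraction of lattices touching branched actin in each group's micrographs. Controls should keep their networks, and most treated lattices should have none. The serum evidence is qualitative, which makes this check essential. If branches remain common, a negative result is inconclusive.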